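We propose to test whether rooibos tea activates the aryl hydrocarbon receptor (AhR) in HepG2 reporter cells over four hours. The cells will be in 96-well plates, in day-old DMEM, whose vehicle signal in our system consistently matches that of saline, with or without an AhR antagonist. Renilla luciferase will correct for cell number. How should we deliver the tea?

Review: Testing a stimulus on cells kept in complex medium raises the question of whether they are stimulated already. Leaves, similarly, probably methylate introduced DNA themselves, leaving a targeted methylating enzyme little to do. Fresh DMEM can lift an AhR reporter a few hundredfold, which is why short exposures are often moved into saline or adult human serum.

Such masking requires an elevated baseline, however. Your day-old medium stays at the saline level, and the antagonist finds nothing to suppress, so it meets the test for a suitable fluid. Pipette the tea straight into the existing medium, starting at 10% by volume, with the usual dilution series, matched water controls and known agonist in triplicate.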